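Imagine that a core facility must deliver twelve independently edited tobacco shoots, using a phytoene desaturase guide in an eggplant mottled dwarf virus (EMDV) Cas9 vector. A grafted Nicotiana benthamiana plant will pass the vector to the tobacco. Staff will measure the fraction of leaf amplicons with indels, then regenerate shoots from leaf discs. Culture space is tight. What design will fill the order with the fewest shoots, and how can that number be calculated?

An edited shoot is the product of two stages, and each contributes a factor.

First, the vector must cross the graft and edit tobacco leaves. Call their indel frequency L when tobacco is the rootstock. One might expect a tobacco scion to do better by importing virus through the phloem, but it reaches only about L/3. The reason remains unproven, with more widespread rootstock infection a likely candidate.

Second, leaf cells must become shoots. The edited share of those shoots is only about half the leaf frequency. It is therefore about L/2 from rootstocks and L/6 from scions.

To obtain K edited shoots, divide K by that share. Rootstocks need about 2K/L shoots, and scions about 6K/L. Supposing that L = 0.48 and K = 12, this means 50 shoots against 150. Reading the rootstock leaves at face value would suggest 25, which would fill only half the order. Orientation is the larger factor, so settle it first.

1. Under insect-proof containment, wedge an N. benthamiana scion into a tobacco rootstock, both six to eight weeks old.
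2. Allow seven days of healing in continuous light at 27°C and 80% humidity, then switch to 16-hour days at 25°C.
3. Apply sap from vector-infected N. benthamiana by rubbing two scion leaves.
4. When young tobacco leaves show symptoms, roughly four weeks on, sequence them to obtain L.
5. Regenerate at least 2K/L shoots, or 3K/L for complete knockouts. Keep discs on nonselective Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks, and root the shoots without hormone.
6. Genotype all target copies in the first 20–30 shoots and substitute that rate for L/2. Run RT-PCR too, since only about a tenth of regenerants are both edited and virus-free.
7. If seed is wanted, self the edited plants and retest their offspring for edits and virus.

At the supposed leaf frequency, the facility should use tobacco rootstocks and reserve space for at least 50 shoots.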